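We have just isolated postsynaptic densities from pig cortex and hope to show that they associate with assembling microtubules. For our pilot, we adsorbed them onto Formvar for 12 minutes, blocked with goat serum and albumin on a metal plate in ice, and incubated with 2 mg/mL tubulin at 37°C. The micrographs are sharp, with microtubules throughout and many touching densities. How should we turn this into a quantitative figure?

Start with new grids, because your pilot may overstate binding. Formvar that was blocked only while cold can retain microtubules at 37°C without any sample, and some will lie against densities by coincidence.

Keep your adsorption and cold blocks, and rinse in cold tubulin buffer. Then add the key step, a further block in 10% goat serum for 15 minutes at 37°C. Put protease inhibitor cocktail at 1:100 in both serum solutions. Do not substitute warm buffer, which cannot coat any sites that warming exposes. Rinse briefly, incubate with tubulin and GTP for about five minutes at 37°C, fix and stain.

The mechanism is unproven and the size of the error unknown, so make your first panel a count of microtubules per random field without densities. Include unblocked film to confirm polymerization, your pilot treatment, and the new treatment. Prolong the warm block if that last condition is not close to bare.

For the second panel, plot the fraction of densities contacted beside that of equally blocked latex beads of comparable diameter.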